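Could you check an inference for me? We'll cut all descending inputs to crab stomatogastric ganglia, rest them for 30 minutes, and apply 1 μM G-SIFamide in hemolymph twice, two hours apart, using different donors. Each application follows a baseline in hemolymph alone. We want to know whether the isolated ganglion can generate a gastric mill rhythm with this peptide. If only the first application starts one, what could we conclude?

You are challenging one preparation twice, and a treatment often does less once it is no longer new. An acidification inhibitor can likewise cut virus yield when freshly added during replication, yet leave it normal when present throughout. In your circuit, one exposure to peptide in hemolymph suppresses gastric mill activation for hours while sparing the pyloric response, so your second donor may well look falsely ineffective.

To mislead you, though, that loss must enter a comparison or support a negative claim. You are asking whether the rhythm can occur at all, and a later failure cannot undo an earlier success. Go ahead as planned. If the peptide brings on inferior cardiac neuron bursts lasting a second or more, with pyloric interruptions and coordinated gastric neuron activity, conclude that it can evoke the rhythm without descending inputs.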